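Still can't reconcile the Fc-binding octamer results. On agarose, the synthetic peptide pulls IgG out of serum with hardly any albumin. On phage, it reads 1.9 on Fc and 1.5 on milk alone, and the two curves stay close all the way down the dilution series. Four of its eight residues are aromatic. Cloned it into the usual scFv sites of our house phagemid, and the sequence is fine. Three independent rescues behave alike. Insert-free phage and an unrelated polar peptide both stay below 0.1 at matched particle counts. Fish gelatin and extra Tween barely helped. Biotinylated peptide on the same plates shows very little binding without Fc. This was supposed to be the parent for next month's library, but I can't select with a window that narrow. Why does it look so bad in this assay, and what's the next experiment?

My best bet is that the peptide binds Fc, but is sticky in combination with your vector's linker. scFv phagemids often leave about 25 residues of tags and spacer before pIII, and in that context a selective aromatic peptide can bind blocked wells. Your clean control phage lack that combination, so they can't exclude it, and changing blocker still tests the same fusion.

Next, I'd reclone it as signal peptide, octamer, three alanines, then pIII. Remove the tags and any intervening amber codon by inverse PCR, since anti-phage detection needs no tag. Ordering those oligos now protects next month's schedule.

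The fix isn't certain, so compare both versions in dilution series at matched particle counts, on Fc and milk alone, with insert-free phage for each vector. If background falls and Fc binding persists, build the library in the short vector. Lengthen the spacer only if Fc binding is lost.

Also check whether your house system uses pVIII display or Hyperphage, since several copies can turn weak binding to plastic or blocker into a strong signal. If so, switch to pIII with M13KO7 or VCSM13.

If background stays high, test the phage away from the plate:

1. Block about 10^10 particles in PBS with 1% IgG-free BSA and 0.05% Tween, and preclear on streptavidin agarose. Run insert-free phage alongside.
2. Split three ways and incubate for an hour with 200 nM biotinylated Fc, no Fc, or biotinylated Fc plus about 20 µM unlabelled Fc or IgG.
3. Capture on fresh blocked resin for 15 minutes and wash five times quickly, changing tubes at the last wash.
4. Elute for 10 minutes in glycine at pH 2.2, neutralise and titre.

If Fc raises recovery tenfold or more and competitor reverses that, you can select in this format. If recovery is low throughout, try IgG agarose against blank resin, since dense target retains weak binders better.

Should that fail, replace each aromatic with alanine in turn, and build the library on a variant that keeps Fc binding with less background.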